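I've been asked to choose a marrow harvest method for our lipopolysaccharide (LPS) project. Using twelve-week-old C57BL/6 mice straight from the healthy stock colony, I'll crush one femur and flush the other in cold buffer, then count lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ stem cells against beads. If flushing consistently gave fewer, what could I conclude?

I would be reading fewer stained cells as fewer cells. That inference fails whenever an insult dims the identifying signal in one group. CD201 is susceptible: four hours after LPS it is much reduced, although stem cell counts made without it stay level.

But that false deficit requires a challenge, and these mice will receive none. Their marrow is at steady state, where CD201 is a well-established stem cell marker, and each pair of femurs shares one animal's physiology.

I can take the ordinary reading, that flushing recovers fewer phenotypic stem cells. I'll keep the gate, compare counts within each mouse, and recommend crushing if it comes out ahead.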